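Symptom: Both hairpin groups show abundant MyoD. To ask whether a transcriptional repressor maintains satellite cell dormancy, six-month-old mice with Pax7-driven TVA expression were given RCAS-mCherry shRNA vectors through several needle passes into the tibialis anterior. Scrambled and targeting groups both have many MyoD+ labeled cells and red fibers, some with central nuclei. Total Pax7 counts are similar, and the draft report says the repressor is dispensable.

Calling the repressor dispensable mistakes a spoiled baseline for a negative result. The needle damaged the muscle and activated cells in both groups. Matching Pax7 totals settle nothing, since totals can hold steady during activation.

To correct this, repeat the experiment without touching the muscle. Although RCAS prefers proliferating cells, concentrated stock delivered into the tail vein on three consecutive days can transduce enough satellite cells to score. Start three days after tamoxifen, wait three weeks from the last injection, and fix tissue immediately on removal.

Inspect the scrambled group first. Its mCherry+ single cells should exceed 95% for Pax7 and stay below 5% for MyoD. Higher MyoD suggests that something is still disturbing the tissue. Once controls pass, compare each mouse's MyoD+ fraction and activation index, which is labeled fibers divided by labeled single cells over entire laminin-stained sections. Higher values after knockdown indicate that transduced cells have left dormancy.

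This route has not worked equally well everywhere. Before committing a cohort, confirm in a few animals that enough Pax7+ cells turn red.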